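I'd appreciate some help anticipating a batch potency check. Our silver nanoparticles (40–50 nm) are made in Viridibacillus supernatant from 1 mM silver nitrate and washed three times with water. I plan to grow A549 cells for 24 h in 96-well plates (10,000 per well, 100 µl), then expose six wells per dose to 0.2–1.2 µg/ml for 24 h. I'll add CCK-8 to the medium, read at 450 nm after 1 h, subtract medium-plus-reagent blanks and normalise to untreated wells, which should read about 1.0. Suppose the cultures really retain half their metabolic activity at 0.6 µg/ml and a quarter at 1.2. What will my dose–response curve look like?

CCK-8 colour tracks metabolic activity. Silver nanoparticles also absorb near 450 nm, and your blanks omit them, but there is very little silver here. At roughly 0.1 absorbance units per µg/ml per centimetre and a 0.3 cm path, the top dose adds only around 0.03–0.04, and 0.6 µg/ml adds half that. Against an untreated signal of 1.0, this is comparable to well-to-well scatter and barely moves the midpoint.

Your curve should fall with dose from 100% in untreated wells to about 50% at 0.6 µg/ml and about 25–30% at 1.2 µg/ml, giving an IC50 close to 0.6 µg/ml.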